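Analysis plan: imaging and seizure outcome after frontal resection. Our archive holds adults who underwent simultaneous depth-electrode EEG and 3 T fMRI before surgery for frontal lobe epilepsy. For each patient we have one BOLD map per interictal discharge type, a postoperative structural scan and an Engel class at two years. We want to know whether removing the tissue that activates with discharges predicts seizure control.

The central rule is that a spared strongest peak will count as predicting failure only if no significant cluster was resected. Contacts attenuate signal within about 1.75 cm at 3 T, so the important activation may be fragmented or ranked second. Calling every spared peak a miss would predict failure for many patients who do well.

1. We will threshold positive responses at z > 3.1 and cluster P < 0.01.

2. With z1 and z2 denoting the peaks of the two strongest clusters, medium confidence requires 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. We will keep maps reaching at least medium confidence, probably about half, and will not choose clusters by eye.

3. We will coregister the cavity and classify each map. It is fully concordant if the maximum's peak voxel is inside. It is partially concordant if that peak is outside but within 2 cm and its cluster overlaps the cavity. It is partially discordant if the maximum cluster is entirely spared but another significant cluster is resected. It is fully discordant if none is resected.

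4. Fisher's exact test will compare only fully concordant with fully discordant maps, on Engel I–II versus III–IV. The partial categories, perhaps two fifths of retained maps, will be tabulated separately as indeterminate and pooled only in a sensitivity analysis.

5. We will repeat the classification at other thresholds, check whether resected secondary clusters lie near contacts, and examine each patient's other confident maps for an unresected focus. We will note where patients contribute several maps.

Full discordance will be reported as suggesting poor outcome, while full concordance will carry no promise of success. Because evidence is thin and results differ between laboratories, we will check whether pooling actually lowers negative predictive value in our patients.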